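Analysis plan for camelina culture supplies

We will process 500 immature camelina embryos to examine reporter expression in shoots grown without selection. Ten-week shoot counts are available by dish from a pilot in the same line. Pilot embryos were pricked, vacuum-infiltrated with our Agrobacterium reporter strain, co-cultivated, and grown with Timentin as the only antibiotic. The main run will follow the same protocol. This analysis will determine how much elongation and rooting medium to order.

The obvious first calculation is to multiply the pilot's mean yield by 500, and that is the calculation we will use.

Such scaling can fall short when a pilot omits inoculation or tests it only on unwounded embryos. There are preliminary indications that pricked camelina embryos can produce over twice as many shoots once inoculated. Our pilot embryos received both wounding and live bacteria, with the same line and strain and no selection. Any stimulation or infection damage is therefore already included in their counts, and a further adjustment would count it twice.

For each dish, we will divide adventitious shoots by starting embryos. We will calculate the mean and its 95% confidence interval with dishes as replicates, then multiply these by 500. Dividing the upper estimate by shoots per vessel, rounding up, and multiplying by fill volume will give the order for each medium. A recount during elongation will set the amount of rooting medium actually poured.

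No additional pilot is required. The forecast covers total shoots, and transgenic frequency will be scored separately.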